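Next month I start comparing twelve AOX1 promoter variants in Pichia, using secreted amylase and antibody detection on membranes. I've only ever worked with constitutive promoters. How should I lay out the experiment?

I'd compare verified single-copy strains in deep-well cultures, using dot blots of diluted supernatant. Colony lifts are fine for a first look, but too coarse to rank similar promoters. On buffered complex agar, a strong secretor may stain fully even without methanol, probably because slight derepression saturates the stain, so use empty vector as the negative control for lifts and judge leakiness in liquid. The main change from constitutive work is that you grow first and induce afterwards, because glucose and glycerol repress AOX1.

Keep the signal peptide, amylase gene, integration site and host Mut phenotype identical. Take three or four independent transformants per variant, checking integration by PCR and copy number by qPCR, since an extra copy easily passes for a stronger promoter. Include wild-type AOX1 and empty-vector strains on every plate, plus a GAP strain if you have one. Randomise positions, fill the outer wells with medium, and repeat on three separate days.

Grow 0.5 mL cultures in BMGY for about 24 hours at 28 °C in square-well 96-well plates with breathable seals, at around 900 rpm on a 3 mm orbit shaker. Pellet, wash and resuspend at the same OD600, around 1, in BMMY with 0.5% methanol. Replenish to 0.5% daily, and collect supernatant and OD readings at 0, 24 and 48 hours. Run parallel plates with excess glucose and with limiting glycerol to distinguish leakiness from derepression. Sample the glucose plate early, before the sugar runs out.

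Spot 2 µL of twofold dilutions onto nitrocellulose, with an amylase standard series and the wild-type control on every membrane. Use fluorescent or HRP detection, which avoids background from yeast phosphatases. Quantify only where signal tracks dilution, divide by OD, and report relative to wild type, treating independent clones as your replicates.

Pilot the wild-type and empty-vector strains first to settle dilutions and timing, and freeze aliquots of the positive supernatant as a reference. Confirm the best variants in baffled flasks with a western and an amylase activity assay. If the strongest all look alike, check mRNA by RT-qPCR, because secretion can plateau while transcription keeps rising.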